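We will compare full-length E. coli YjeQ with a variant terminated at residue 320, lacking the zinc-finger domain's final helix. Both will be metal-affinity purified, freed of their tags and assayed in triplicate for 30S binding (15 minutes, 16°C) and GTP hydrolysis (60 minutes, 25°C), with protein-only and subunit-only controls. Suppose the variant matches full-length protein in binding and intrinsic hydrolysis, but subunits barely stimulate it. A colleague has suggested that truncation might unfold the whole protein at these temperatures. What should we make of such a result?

I'd first ask what a wholly unfolded YjeQ could still do. Binding the 30S subunit depends on folded surfaces, particularly the OB-fold domain, and hydrolysing GTP requires an organised nucleotide pocket. Removing a terminal helix could destabilise the protein, but to explain an almost complete loss of stimulation, most of the molecules would have to be unfolded. I would then expect binding and intrinsic hydrolysis to fall as well, and neither does.

Could it be folded during the short binding assay at 16°C, yet unfold over an hour at 25°C? That is the strongest version of the colleague's suggestion. However, intrinsic hydrolysis is measured over that same hour at 25°C and matches full-length protein. A contaminating enzyme could contribute to such a slow basal rate, but it would have to replace the missing activity almost exactly, while the variant happened to collapse between two mild temperatures. I find that combination unlikely.

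I also wonder about a smaller disturbance confined to the rest of the zinc-finger domain. These assays cannot exclude that, and normal overall binding does not guarantee identical positioning on the subunit. This limits how precisely I can describe the mechanism, since the helix might contact the ribosome directly or hold a neighbouring element in place. Either way, it would still be needed for activation.

I would read the result as a separation of functions. The final helix is dispensable for 30S binding under these conditions and for basal GTP hydrolysis, but is needed to couple subunit binding to faster hydrolysis. Global unfolding is a poor explanation, and the retained activities already provide good evidence against it.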